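When does a neuron that ignores a signal really lack a response? On stripes of a guidance protein, a dose that repels one embryonic population can leave another evenly scattered. With fivefold more protein, the second gathers on the stripes. The lower dose probably triggers too little signalling to stop it.

In general, a dose proved on one responder may fall short for another.

**Exercise**

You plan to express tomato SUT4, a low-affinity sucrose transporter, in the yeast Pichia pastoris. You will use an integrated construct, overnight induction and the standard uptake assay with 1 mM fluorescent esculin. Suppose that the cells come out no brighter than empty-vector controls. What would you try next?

**Solution**

The concentration is inherited from a more sensitive system, and such borrowing can turn a weak response into a blank. The usual 1 mM suits high-affinity SUT1, as the lower coating suits the repelled neurons. SUT4 may resemble the scattered population, in which case you would discard a good construct.

In baker's yeast, functional potato SUT4 can read as background at 1 mM yet show uptake at 8 mM and pH 5, probably through greater occupancy. Reports are mixed, and for tomato SUT4 in Pichia this is only a suspicion. Compare 1, 2, 4 and 8 mM at pH 5, with empty-vector cells at each concentration. Where the strains separate, add 20 mM sucrose, which should lower uptake clearly more than glucose or sorbitol does.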